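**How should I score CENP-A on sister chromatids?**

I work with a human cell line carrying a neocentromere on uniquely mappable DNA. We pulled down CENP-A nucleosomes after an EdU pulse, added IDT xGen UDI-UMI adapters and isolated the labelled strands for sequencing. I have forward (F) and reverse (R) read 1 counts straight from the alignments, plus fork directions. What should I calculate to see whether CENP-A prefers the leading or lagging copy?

**Best answer:** Multiply the usual SCAR-seq partition score by −1, giving (R − F)/(R + F). Your adapters are reported to read out the nascent strand's complement, so assuming ordinary adapter geometry would silently exchange leading and lagging. After this single correction, positive values where forks move rightwards mean leading bias.

The documentation for this is thin, so verify it with a known sample processed using your adapters and code. H4K20me2 from MCM2-2A mouse stem cells should clearly favour the leading strand. If it appears lagging, your sign is backwards.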